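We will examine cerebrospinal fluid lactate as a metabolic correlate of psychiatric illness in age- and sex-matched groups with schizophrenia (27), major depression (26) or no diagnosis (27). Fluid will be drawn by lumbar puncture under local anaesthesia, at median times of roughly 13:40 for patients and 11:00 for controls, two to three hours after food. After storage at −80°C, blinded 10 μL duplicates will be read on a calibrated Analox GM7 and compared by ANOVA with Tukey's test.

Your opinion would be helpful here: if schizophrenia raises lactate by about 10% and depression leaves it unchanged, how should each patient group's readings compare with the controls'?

Patients are sampled about two hours and forty minutes later, so daily variation deserves a thought. However, CSF lactate is fairly stable in awake, resting people, and everyone is sampled in daytime at a similar interval after food. A drift approaching 10% over that gap is unlikely. Both patient groups also share the later time, so it could not produce a rise confined to schizophrenia.

The schizophrenia group should therefore average about 10% above controls, roughly 1.65 mM if controls average 1.5 mM, with significance depending on between-person scatter. The depression group should read about the same as controls.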